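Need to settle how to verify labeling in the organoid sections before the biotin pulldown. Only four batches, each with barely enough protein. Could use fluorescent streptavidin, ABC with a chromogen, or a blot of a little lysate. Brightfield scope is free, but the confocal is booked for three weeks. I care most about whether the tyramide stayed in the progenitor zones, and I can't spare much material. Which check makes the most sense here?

Use ABC with Deep Space Black on one or two sections per batch. It shows where the biotin landed, leaves the tissue available for the pulldown and works on the microscope you have free. A blot would consume lysate without telling you anything about location.

- Take sections with clear progenitor zones from the actual labeling run, plus a no-primary control that also received tyramide.

- Quench the HRP left from labeling with 3% peroxide for an hour, or it will develop the chromogen itself and mimic well-confined labeling. One section developed without ABC should stay blank.

- Apply ABC for 30 minutes, wash well and develop for about 1 to 5 minutes, timing all sections equally. Stop early, since overdevelopment blurs boundaries.

- Image in buffer without permanent mounting. Counterstain lightly with hematoxylin only if needed, as its effect on recovery is uncertain. In neural organoids, look for signal in the densely packed zones around the lumens that drops off in the surrounding neuronal layers.

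- Keep the stained sections for the pulldown, staining the same share of each batch. Sonicate all tissue in 4% SDS, 1% deoxycholate and 50 mM TEAB, then heat at 99 °C for an hour, which probably frees the biotin from avidin. Dilute to 2% SDS or less for capture. Recovery is less certain at inputs this small, so compare capture from stained and unstained material from one batch before pooling.

If staining spreads but the no-primary control is clean, reduce the primary concentration or tyramide time. If that control stains too, suspect endogenous biotin, peroxidase or nonspecific secondary binding.

Fluorescent streptavidin is better only if you need a costain such as SOX2 to recognize the zones, and a widefield fluorescence scope would be enough for that.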